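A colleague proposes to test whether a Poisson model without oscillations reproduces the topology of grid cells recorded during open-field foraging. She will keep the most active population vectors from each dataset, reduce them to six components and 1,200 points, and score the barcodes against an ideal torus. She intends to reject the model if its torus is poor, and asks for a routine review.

This could dismiss a model that does produce a torus. Plain Poisson cells look better with random time points, whereas recordings look far better with the most active vectors, which possibly coincide with oscillation peaks.

She should score both datasets both ways, using several size-matched random draws. If the ranking or verdict changes beyond their spread, I suggest trying that paired comparison as the main analysis. She also needs a simulation with shared oscillations, which resembles recordings more closely under her rule. I recommend approving the plan with those additions.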